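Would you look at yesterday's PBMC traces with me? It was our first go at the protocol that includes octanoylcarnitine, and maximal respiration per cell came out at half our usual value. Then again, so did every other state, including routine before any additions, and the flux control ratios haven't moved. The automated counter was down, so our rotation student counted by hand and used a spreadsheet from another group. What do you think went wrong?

From your description, my best bet is that the cell count was about twice the true value, so you loaded half as many cells as you thought. That halves every rate per cell but cancels out of the flux control ratios. Octanoylcarnitine can't be responsible, because routine was already low before it went in.

I'd check these in order:

1. The spreadsheet may use the wrong dilution factor. It could assume a 1:1 trypan blue dilution that the student didn't make or had already corrected for. Either gives exactly twofold, so compare the formula with what was pipetted.
2. The squares or chamber type may not match. Counting eight large squares when the sheet divides by four doubles the result, as does using a 0.2 mm deep chamber with a formula for 0.1 mm. Correct the formula to match.
3. The student may have counted red cells or debris as PBMCs. If the arithmetic holds, have someone experienced count alongside them using Türk's solution or a nuclear stain such as acridine orange.

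The quickest test is to recalculate from the raw tallies. For a standard Neubauer chamber, cells per mL equals the mean count per large square times the dilution factor times 10,000. Check the volume loaded and the concentration entered in the respirometer software as well.

If you find a calculation error, rescale yesterday's rates and keep the run. If the tallies are gone, recount any leftover suspension, or compare protein in a saved, washed pellet with your usual value per million cells. Failing that, keep the flux control ratios and leave out the rates per cell, rather than doubling them on assumption.

Next time, count both sides of the haemocytometer, with at least 100 cells each, and photograph the grid so that you can recount later. Once the automated counter is back, run one sample both ways, since your usual values depend on what it counts as a cell.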